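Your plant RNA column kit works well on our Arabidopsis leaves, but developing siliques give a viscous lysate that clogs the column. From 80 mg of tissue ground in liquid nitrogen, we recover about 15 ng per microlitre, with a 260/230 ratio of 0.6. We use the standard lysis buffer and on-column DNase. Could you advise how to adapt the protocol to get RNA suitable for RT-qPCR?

The likeliest problem is overloading with seed mucilage and other polysaccharides, which clog the membrane and trap guanidine salts, lowering both yield and 260/230.

Cut the input to 20 to 30 mg and double the lysis buffer volume, adding 10 microlitres of beta-mercaptoethanol per ml and 2% PVP-40. Grind until the seeds are crushed, and lyse at room temperature, since heat swells starch. Spin at full speed for five minutes and transfer the liquid, avoiding the pellet and any oily layer. Scale the ethanol to match and load in portions. Keep the DNase step, add an extra final wash, spin dry for two minutes and elute in 30 microlitres.

If the cleared lysate is still stringy, as it may be with older siliques, extract fresh powder for ten minutes at 65 °C in 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA and 2% beta-mercaptoethanol. Extract twice with chloroform, precipitate overnight at 4 °C with LiCl at 2 M final, and clean the redissolved pellet on the column with DNase.

Aim for a 260/230 above 1.8, although dilute RNA often reads lower and still works. Intact ribosomal bands, a clean no-RT control and a cDNA dilution series giving 90 to 110% efficiency are better evidence that it is ready.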